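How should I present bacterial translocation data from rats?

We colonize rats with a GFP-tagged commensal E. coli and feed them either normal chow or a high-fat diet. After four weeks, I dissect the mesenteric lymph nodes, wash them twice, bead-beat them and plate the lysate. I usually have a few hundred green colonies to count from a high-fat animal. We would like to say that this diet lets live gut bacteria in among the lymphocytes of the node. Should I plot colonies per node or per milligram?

Best answer: Neither unit will support that sentence, because bead-beating erases location. Your lysate contains capsule and attached lymphatics, probably with bacteria still in them after two washes. Those sites alone can supply hundreds of colonies, even a thousand. The evidence for that figure is thin and comes from mice, but rats pose the same anatomical problem. You can find out how large it is by counting bacteria in each compartment of whole sections.

Start by setting aside matched nodes or extra rats from both diets, since you cannot plate and section the same tissue. Don't clean up the imaging nodes. Give them 24 hours in 4% paraformaldehyde followed by 24 hours in 30% sucrose, all at 4°C. Freeze them in OCT and take 10 µm sections along the long axis at several levels.

Let your plates tell you how many to take. If a node holds N = 300 bacteria and you image a fraction f = 0.01, you expect N × f = 3 sightings. You would see none with probability exp(−3), about 5%, and more often if they cluster. Estimating a distribution takes far more sightings, so be ready to cut through the entire node.

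Use B220 and CD3 antibodies in non-green channels, plus DAPI. Then tile everything at roughly 40×, especially the margins. Put each intact bacterium into one of four bins: surrounding tissue, capsule or subcapsular sinus, B-cell zone, or T-cell zone. Plot those counts and the fraction in the two zones for each rat, next to your culture data.

Include rats carrying untagged E. coli to judge autofluorescence, and check that your strain stays green on antibiotic-free plates. If GFP is hard to see, mScarlet may help.

Intact cells in the zones plus positive cultures would support your wording at four weeks, though you can't tell whether any particular glowing cell was alive. If they only ring the node, write that viable bacteria reached the node or its attached tissue.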